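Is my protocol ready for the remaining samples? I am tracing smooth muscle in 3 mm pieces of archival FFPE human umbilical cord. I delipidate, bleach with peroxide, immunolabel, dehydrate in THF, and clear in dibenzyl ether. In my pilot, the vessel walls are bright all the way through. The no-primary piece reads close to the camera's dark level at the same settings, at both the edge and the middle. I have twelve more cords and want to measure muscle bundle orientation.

Yes, carry on with the protocol you have.

With thick paraffin material headed for solvent clearing, the thing to look for is lipofuscin or blood that stays bright after peroxide and could pass for labeling. When that happens, you add three hours in copper sulfate, followed by PBS washes, ahead of the antibodies. Leaving that treatment until after staining, as people do with slides, would weaken the real signal too.

Your no-primary piece, however, is already dark throughout at the settings you use for imaging. There is no interfering pigment for copper to suppress, so you have no reason to add it. Bleach, label, and clear as before, then measure orientation from the stained bundles.

Labs report mixed outcomes with these treatments, and retained blood can vary between specimens, so verify this as you go. Carry a no-primary offcut with each batch and inspect its surface and core without changing the acquisition settings. As long as those stay dark and the labeled walls stay bright, your preparation is doing its job.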